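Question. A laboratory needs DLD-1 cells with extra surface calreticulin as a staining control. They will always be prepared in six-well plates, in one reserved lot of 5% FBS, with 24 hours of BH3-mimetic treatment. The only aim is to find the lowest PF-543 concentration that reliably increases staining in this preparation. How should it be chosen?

Model answer. An enzyme is being inhibited in a medium containing its product, and outside supplies can blunt an intervention. An iron-delivering protein digest, for example, hides the benefit of giving bacteria an iron carrier. Serum sphingosine-1-phosphate may likewise raise the PF-543 requirement, making SphK2 seem responsible instead of SphK1.

However, no isoform is being assigned. Any masking will be equally present in every future preparation, so the dose measured with it is the dose wanted.

Titrate in the reserved serum, from 10 nM to 5 µM, against BH3 mimetics plus vehicle. Gate on intact cells, repeat on three days, and adopt the lowest consistently effective concentration, even if it is micromolar.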